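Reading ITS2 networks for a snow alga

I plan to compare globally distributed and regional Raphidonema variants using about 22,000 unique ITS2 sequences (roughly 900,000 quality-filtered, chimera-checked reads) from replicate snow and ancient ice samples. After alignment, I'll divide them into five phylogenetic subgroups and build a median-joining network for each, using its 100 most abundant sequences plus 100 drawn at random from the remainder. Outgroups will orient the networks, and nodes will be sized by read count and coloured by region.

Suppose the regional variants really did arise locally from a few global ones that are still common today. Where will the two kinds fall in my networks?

Consider a cell of a widespread lineage landing on snow. It divides during melt periods, and an occasional descendant acquires an ITS2 mutation. That descendant remains local and one step from its parent, while unchanged relatives persist in many regions. Repetition produces a common sequence surrounded by rarer regional ones. Burial in ice essentially stops this process, and handling is too brief for appreciable further evolution.

The random draw could matter if it determined which sequences became hubs. Here, however, the ancestors are stipulated to be common, so they enter among the 100 most abundant every time. Drawing another 100 from roughly 4,300 remaining sequences in an average subgroup mainly swaps one set of tips for another. Missing intermediates may lengthen branches or appear as inferred median nodes, but are unlikely to displace a hub with many independent neighbours. A few redraws would confirm this.

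The DNA can still change after the cell dies, through damage in ice and errors during amplification and sequencing. These also produce rare, apparently regional satellites, and could account for many of the rarest tips. They would not reverse the predicted arrangement, although they mean that a star shape alone cannot prove local evolution. Tips recurring in independent samples from one region, while absent where the same parent is abundant elsewhere, are the persuasive ones.

Under the stated history, the global variants should appear as large, multicoloured, highly connected central nodes. Regional variants should form smaller, mostly single-coloured tips or short chains around them, usually one or a few mutations away, with an occasional successful one forming a secondary hub. The outgroups should join at or near the global nodes, although distant outgroups may attach imprecisely with so short a marker.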